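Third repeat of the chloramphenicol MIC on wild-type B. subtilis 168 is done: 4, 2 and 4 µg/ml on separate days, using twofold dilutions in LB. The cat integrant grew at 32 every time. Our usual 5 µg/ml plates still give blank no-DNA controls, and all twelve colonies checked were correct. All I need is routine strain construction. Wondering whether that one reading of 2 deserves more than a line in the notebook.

A line in the notebook is enough. Readings of 4, 2 and 4 µg/ml agree within one twofold dilution, which is the normal reproducibility of an MIC assay. If the true threshold lies near 2, a small difference in inoculum, incubation time or how you judge faint growth will tip the result either way.

Your plates also answer the question that matters for strain construction. The no-DNA controls are blank, twelve of twelve colonies were correct, and the integrant grows at more than six times the selecting concentration. Stay with 5 µg/ml, the standard level for B. subtilis, and skip a fourth repeat.

The entry could read: "Chloramphenicol MIC for 168 in LB was 4 µg/ml (4, 2 and 4 on separate days); cat integrant grew at 32 in all three runs; continuing selection at 5 µg/ml."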